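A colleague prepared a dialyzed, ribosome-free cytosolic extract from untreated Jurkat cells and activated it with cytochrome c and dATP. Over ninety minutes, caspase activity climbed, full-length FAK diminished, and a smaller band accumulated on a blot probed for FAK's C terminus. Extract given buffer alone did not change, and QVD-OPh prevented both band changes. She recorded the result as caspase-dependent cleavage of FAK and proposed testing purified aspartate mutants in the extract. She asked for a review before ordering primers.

Her interpretation is sound, and she should order the primers. A similar blot from intact cells under genotoxic stress would need more work, because those cells can transcribe FRNK from a promoter inside the FAK gene. That roughly 40 kDa protein reacts with C-terminal antibodies and can accumulate while FAK disappears for unrelated reasons. In that setting, one first asks whether the band forms in cells without full-length FAK.

Her reaction took place in ribosome-free cytosol. No protein could be synthesized during the incubation, so the growing band derives from existing material. Knockout cells and transcript measurements would add nothing to that conclusion.

She should select candidate aspartates from the fragment's size and replace each with alanine. A C-terminal tag will let her distinguish the added protein from the extract's own FAK. Equal amounts of wild type and mutant should go into portions of the same activated extract. Loss of the tagged fragment, while endogenous FAK is still cut, would support the chosen site. Her wording, "caspase-dependent," is appropriate, since QVD-OPh does not identify an individual caspase.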